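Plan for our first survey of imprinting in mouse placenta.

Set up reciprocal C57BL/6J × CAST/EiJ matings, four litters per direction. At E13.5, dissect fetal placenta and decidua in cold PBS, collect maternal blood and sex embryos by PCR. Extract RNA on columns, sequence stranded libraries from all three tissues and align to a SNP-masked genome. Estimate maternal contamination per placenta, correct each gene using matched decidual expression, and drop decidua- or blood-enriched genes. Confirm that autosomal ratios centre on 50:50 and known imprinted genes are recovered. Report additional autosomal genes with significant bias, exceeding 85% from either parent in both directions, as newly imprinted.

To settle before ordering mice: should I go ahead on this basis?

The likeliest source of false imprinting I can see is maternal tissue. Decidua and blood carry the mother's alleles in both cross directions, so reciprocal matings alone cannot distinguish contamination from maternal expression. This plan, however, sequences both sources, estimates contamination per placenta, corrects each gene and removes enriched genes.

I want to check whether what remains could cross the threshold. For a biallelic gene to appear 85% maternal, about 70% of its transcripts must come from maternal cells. At an illustrative 10% contamination, that requires about twentyfold higher expression in the contaminating cells than in fetal cells, which is ordinary for a cell-type-specific gene. The filter catches it only if the reference represents those cells. Does it? The maternal cells that stay attached are those touching invading trophoblast, and they are likely to express specialized genes. That thin layer would be diluted in bulk decidua, so its genes could look unenriched, be undercorrected and read strongly maternal in both crosses.

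Such genes need not be common to matter. Undiscovered, strongly imprinted genes are probably rare too, so artefacts could make up much of the new list while overall ratios centre on 50:50 and known genes are recovered. Showing that trophoblast expresses a candidate would not settle it, since both tissues might. Contamination cannot, however, create paternal bias.

I would order the mice but change the reporting rule. New paternal calls can be reported under the planned criteria. New maternal calls should be listed as unresolved between imprinting and maternal interface cells until the bias is shown in verified fetal cells, such as trophoblast cultured from both crosses.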